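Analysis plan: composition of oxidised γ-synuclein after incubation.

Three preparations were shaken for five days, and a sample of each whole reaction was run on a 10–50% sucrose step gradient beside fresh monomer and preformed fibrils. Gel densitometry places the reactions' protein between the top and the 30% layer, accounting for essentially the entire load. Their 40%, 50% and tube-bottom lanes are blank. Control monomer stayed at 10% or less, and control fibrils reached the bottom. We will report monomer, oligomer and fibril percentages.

Composition will be read directly from the existing gradients. A preliminary pelleting spin is needed when protein reaches the dense layers or pellet, where dense oligomers could be counted as fibrils. These reactions left nothing there, and the load is accounted for.

We will correct band intensities for fraction volume and express them as percentages of recovered protein. Material in the monomer control's zone will count as monomer, and material at 20–30% as oligomer. Fibrils will be reported as not detected. The monomer figure may include small or unstable oligomers.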